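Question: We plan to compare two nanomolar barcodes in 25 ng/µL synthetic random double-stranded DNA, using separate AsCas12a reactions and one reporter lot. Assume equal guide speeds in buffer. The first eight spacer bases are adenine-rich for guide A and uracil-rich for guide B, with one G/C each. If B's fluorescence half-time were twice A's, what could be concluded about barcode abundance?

Model answer: Unequal intrinsic activity is excluded by the matching speeds in buffer.

However, each searcher is in limited supply and surrounded by competitors. Whatever those competitors occupy is unavailable for the intended job. Similarly, enzymes anchored together on yeast fat droplets can yield less than the best one alone, probably because surface runs short.

Here, decoys carrying a PAM and matching seed detain the enzyme. B will probably lose more time, making its barcode seem scarcer, so no difference in abundance can be concluded.

Random DNA offers both guides equal expected decoy counts, yet slowdowns vary severalfold, for unproven reasons. Purine-rich, low-GC seeds tend to be slowed least and uracil-rich seeds most. Replace B with a candidate having at least five purines in eight and little GC. Then calibrate each guide in triplicate in the working background, subtracting no-target controls, before comparing barcodes.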